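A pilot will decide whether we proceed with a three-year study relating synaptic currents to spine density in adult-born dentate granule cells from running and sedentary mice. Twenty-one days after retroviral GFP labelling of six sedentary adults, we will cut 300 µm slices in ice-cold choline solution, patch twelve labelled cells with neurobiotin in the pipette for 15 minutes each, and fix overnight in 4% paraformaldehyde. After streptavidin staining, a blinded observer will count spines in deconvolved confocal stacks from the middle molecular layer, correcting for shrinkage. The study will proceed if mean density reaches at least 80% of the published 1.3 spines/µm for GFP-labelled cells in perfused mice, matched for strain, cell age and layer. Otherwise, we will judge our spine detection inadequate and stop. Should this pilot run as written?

Your rule treats a mean below 1.04 spines/µm as failed detection, which works only if the cells you image really carry about as many spines as the published ones. Strain, cell age and layer are matched, and age matters especially because spines are being added rapidly at 21 days. Shrinkage is corrected and the observer is blinded, so I would let those concerns go. Neurobiotin differs from GFP, but a good 15 minute fill should reach the middle molecular layer in cells this small. Twelve cells from six mice give limited precision, though that mainly matters near the cutoff.

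The unmatched factor is what happens before fixation. The reference cells were fixed by perfusion, whereas yours will be chilled, cut, rewarmed, dialysed through a pipette and fixed by immersion. Chilling can make spines retract, rewarming can produce excess new ones, and recording or pipette withdrawal can cause dendritic beading. Choline limits excitotoxicity but does not guarantee that spine number is preserved. I can't predict the net direction in these immature cells, but a shift comparable to your 20% margin is plausible. You could therefore stop despite counting accurately, or pass because added spines conceal poor detection. Nothing in the pilot distinguishes those outcomes, and three years depend on it.

I am confident it should not run as written. Add a few littermates injected alongside the others and perfused at 21 days, count their GFP-labelled spines with the same imaging and blinded analysis, and apply the 80% criterion to that group. Also count unpatched GFP cells in the recorded slices, so that any difference in the filled cells can be traced to slice preparation or to patching and filling, instead of ending the study as a detection failure.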